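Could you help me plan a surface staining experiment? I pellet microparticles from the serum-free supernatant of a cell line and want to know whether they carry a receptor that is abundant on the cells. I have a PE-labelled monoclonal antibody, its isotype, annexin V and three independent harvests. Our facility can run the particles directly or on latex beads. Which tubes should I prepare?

Microparticles can stain above both isotype and particle-free controls while carrying none of the antigen. Your decisive tubes therefore contain the receptor antibody with particles from receptor-negative cells.

1. Confirm that your control cells, preferably of several types, lack the receptor. Make repeated harvests exactly as you made yours, and include known positive particles.

2. Filter and titrate the antibody, then use one concentration on equal quantities of every preparation.

3. In direct runs, analyse annexin V-positive and annexin V-negative events separately.

4. In bead runs, add a tube of blocked beads with antibody but no particles, since blocking succeeds in some labs and not others. If it remains fluorescent, try staining and washing before attachment, taking antibody alone through the same steps. Retain the negative particles whichever way you work.

5. Calculate test minus negative fluorescence. Claim the receptor only when that gap is consistently larger than the differences among negative harvests. If the two rise together, report no detectable specific staining, which leaves open that small or dim vesicles carry it.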